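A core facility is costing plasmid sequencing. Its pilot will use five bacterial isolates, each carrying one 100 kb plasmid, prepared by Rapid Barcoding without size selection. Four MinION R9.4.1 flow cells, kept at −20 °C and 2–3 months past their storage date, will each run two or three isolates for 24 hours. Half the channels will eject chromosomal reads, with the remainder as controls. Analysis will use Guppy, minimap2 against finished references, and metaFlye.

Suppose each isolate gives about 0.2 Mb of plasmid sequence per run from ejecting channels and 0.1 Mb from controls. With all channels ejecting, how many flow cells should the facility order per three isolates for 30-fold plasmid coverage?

Budget one properly stored flow cell per three isolates, and confirm that with a fresh run. Scaling up the pilot would suggest eight, but that figure reflects flow cells damaged by freezing.

Thirty-fold coverage of a 100 kb plasmid takes 3 Mb. With every channel ejecting, the pilot would give about 0.4 Mb per isolate per run, or fourfold coverage, so you would need 7.5 runs. However, MinION flow cells should be kept at 2–8 °C. At −20 °C, ice disrupts the membranes holding the pores, leaving few working channels, if any.

Could their age be responsible instead? Two or three extra months in a refrigerator usually costs some pores, while the survivors still give usable reads. Both halves of each flow cell would also share that loss, so it would do little to the enrichment ratio, and it is far too small to explain this yield.

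To see the size of the shortfall, assume a 5 Mb chromosome and one plasmid copy per chromosome, making the plasmid roughly 2% of the DNA. The control yield then implies about 5 Mb of total sequence per isolate from half the channels, or roughly 30 Mb for three isolates on a whole flow cell. A healthy one normally gives several gigabases in 24 hours, around a hundred times more.

Even a modest 3 Gb run would give each isolate about 20 Mb of plasmid sequence, or roughly 200-fold coverage, without any ejection. That leaves ample room for uneven barcoding or poorer plasmid recovery. Repeat the pilot on one refrigerated flow cell, check its pore count before loading, and set the price from that run. You may well find that more than three isolates fit.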